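An animal cell weighed in liquid can gain mass faster as it enters mitosis. This looks like extra biosynthesis, but the cell is also swelling, possibly by importing ions, and the balance registers that too.

A maize leaf fed labelled carbon dioxide poses a similar problem. The final share of labelled malate overstates the pool used in photosynthesis, probably because other pools slowly acquire label. Both readings credit one process with the work of two.

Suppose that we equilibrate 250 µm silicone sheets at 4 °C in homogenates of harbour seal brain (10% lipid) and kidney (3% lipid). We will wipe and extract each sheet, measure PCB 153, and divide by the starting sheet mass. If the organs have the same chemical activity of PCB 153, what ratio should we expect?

Here too, a total is assigned to one source, so any second source will inflate it.

| Case | Wanted | Also counted |
|---|---|---|
| Cell | Biosynthesis | Gain from swelling |
| Leaf | Active malate | Probably slower pools |
| Sheet | PCB in silicone | PCB in absorbed lipid |

Both organs will read high, but analogy cannot say which more so. Uptake differs between tissues, by twofold or more, without following their lipid content. On limited evidence, sheets gain about 0.3% in brain and 0.6% in the leaner kidney. Expect a false kidney excess of roughly 7%, although individual animals may reverse it.

Weigh each dry sheet on a microbalance before exposure, and again after wiping, rinsing and drying. Calculate C = A/[m(1 + Kf)], where A is the blank-corrected amount, m the starting mass, K the lipid/silicone partition coefficient (23 if unknown), and f that sheet's own fractional gain.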